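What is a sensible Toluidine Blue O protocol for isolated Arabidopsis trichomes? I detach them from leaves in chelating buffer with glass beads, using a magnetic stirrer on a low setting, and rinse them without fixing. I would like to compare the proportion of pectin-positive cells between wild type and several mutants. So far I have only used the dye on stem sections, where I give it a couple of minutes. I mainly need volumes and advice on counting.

The biggest change from your sections is the time: give these cells about an hour. How quickly isolated trichomes stain depends on how they came off the leaf. Vortexed ones mostly go pink-purple inside five minutes, but stirred ones like yours mostly stay colourless or weak that early and catch up later. The likely, though unconfirmed, reason is that undamaged cells are less permeable. A couple of minutes would give you a lot of false negatives.

1. Keep the type, speed and length of agitation constant, so that handling does not masquerade as a genotype effect.
2. Add 20 µL of 0.02% (w/v) dye in water to 20 µL of rinsed cells. This makes 0.01%.
3. Leave the tube shut, in darkness, for 60 minutes at room temperature.
4. Before committing all your mutants, look at wild type and a few contrasting ones after 5, 30, 60 and 120 minutes, plus a vortexed sample to verify the dye. Settle on one incubation beyond which none gains more stained cells. This is worthwhile because the one-hour advice comes from visual observation and has not been finely optimised.
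5. View an aqueous mount in brightfield. Tally each whole cell as pink-purple, blue-green, mixed or faint/unstained, and express each tally as a fraction of all cells inspected. Patchy pink-purple is a valid acidic pectin signal, but attached lumps are probably leaf fragments.

If your slides still look washed out, prolong the incubation before deciding that the buffer extracted the pectin or that a mutant lacks it. Resist counting just the coloured cells or the fractured ends, as that can turn your assay into a measure of breakage. Back up any interesting difference with Ruthenium Red, which looks much the same after either kind of release. If you later switch species or dye formulation, or start fixing the cells, work out the timing afresh.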